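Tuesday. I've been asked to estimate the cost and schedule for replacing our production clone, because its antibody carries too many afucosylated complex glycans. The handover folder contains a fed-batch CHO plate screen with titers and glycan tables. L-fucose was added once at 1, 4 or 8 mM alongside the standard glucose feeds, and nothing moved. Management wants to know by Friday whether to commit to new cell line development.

These tables come from cells given glucose repeatedly and a little fucose once. That regimen can leave a useful precursor looking inert, so I can't yet justify recloning.

I'll request one run with fucose replacing 0, 8, 17, 33 and 67% of each glucose feed by mass from day 4, watching residual glucose and titer. Other groups' experience is uneven, and ratio, dose and timing remain entangled, so I'll check matching fucose feeds over full glucose too. If a share meets specification at tolerable titer and holds in bioreactors, we can keep our clone.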